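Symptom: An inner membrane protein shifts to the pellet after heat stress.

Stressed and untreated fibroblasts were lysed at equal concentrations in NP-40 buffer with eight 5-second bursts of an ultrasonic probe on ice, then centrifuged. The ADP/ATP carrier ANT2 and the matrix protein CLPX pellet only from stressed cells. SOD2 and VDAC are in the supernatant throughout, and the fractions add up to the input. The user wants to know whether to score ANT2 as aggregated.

Interpretation: The result supports aggregation, and it can be scored in the usual way.

A membrane protein in the pellet is ambiguous when cells have only been incubated in mild detergent, since poorly extracted membranes and loose assemblies can sediment along with resistant aggregates. These cells, however, were sonicated in detergent before centrifugation, so the pelleted ANT2 has already withstood the treatment that disperses such material. Soluble VDAC and SOD2 show that extraction worked, and the soluble ANT2 in untreated cells argues against precipitation caused by the probe itself.

Action: Quantify the existing blots, using unsaturated exposures and equivalent amounts of each fraction. Divide the ANT2 pellet signal by the sum of its pellet and supernatant signals, and compare stressed with untreated cultures across biological replicates. Give total ANT2 from the input lanes separately, because stress may also change how much protein is present. No further extraction is needed. State the lysis conditions in the methods, and report the increased insoluble share as evidence that ANT2 aggregates after heat stress.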